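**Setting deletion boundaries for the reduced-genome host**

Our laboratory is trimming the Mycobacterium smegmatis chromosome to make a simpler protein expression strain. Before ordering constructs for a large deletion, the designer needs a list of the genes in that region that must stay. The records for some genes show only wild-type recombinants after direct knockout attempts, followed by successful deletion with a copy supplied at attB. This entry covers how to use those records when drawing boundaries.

1. Mark these genes as unresolved. Knockout recovery depends on recombination, competition and sucrose survival as well as viability, so these records could make us design around genes we do not need.
2. Retrieve each deleted strain and confirm that attB holds its sole intact copy, since another would mask a requirement.
3. Try to displace that copy with an empty, differently marked attB vector. This is the deciding test. Transform separately with an equal quantity of the gene-bearing version to show that exchange works.
4. Plate on our expression medium at working temperature with only the incoming drug, so that the resident vector can be lost. Keep plates long enough for slow growers.
5. Exclude colonies with both resistances, which probably retain the gene. Verify nulls by PCR and Southern blot.
6. Compare confirmed exchanges per microgram. Similar yields make the gene a candidate for removal, once the null's growth has been measured. Keep the gene if only the control exchanges.
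7. Postpone the boundary decision otherwise. Very rare nulls need sequencing for suppressors, and failure of both vectors calls for regulated depletion.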